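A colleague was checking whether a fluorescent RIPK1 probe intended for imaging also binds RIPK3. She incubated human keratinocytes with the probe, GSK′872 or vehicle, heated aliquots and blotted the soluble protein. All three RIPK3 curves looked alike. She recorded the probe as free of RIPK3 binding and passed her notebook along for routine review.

The conclusion is unsupported, because her known binder also looked negative. GSK′872 is expected to leave endogenous RIPK3 melting unchanged despite binding the isolated kinase, so repeating the blots is unlikely to help. She should have started with recombinant human RIPK3 kinase domain, where this reference responds. She can titrate the probe in a SYPRO Orange melt against a 30 µM GSK′872 control, including probe-only fluorescence blanks, then measure inhibition by ADP detection. If only GSK′872 shifts and inhibits the enzyme, the probe probably spares that domain.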